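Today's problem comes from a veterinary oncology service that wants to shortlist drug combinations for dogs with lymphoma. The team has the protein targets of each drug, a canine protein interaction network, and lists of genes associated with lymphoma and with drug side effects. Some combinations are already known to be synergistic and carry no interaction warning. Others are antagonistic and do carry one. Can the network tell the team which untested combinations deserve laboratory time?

Your first thought is probably to reject pairs whose targets sit near toxicity genes. You would calculate separation, s = d_AB − (d_AA + d_BB)/2, from mean nearest-neighbor shortest paths between and within the sets. But in human cancers, synergistic pairs without warnings tend to sit closer than antagonistic, flagged pairs to both disease and toxicity genes. Read closeness as risk, and you may discard your best candidates.

So ask which genes the targets preferentially reach.

First, keep STRING edges scoring above 400, and pool each pair's targets as seeds.

Second, run a random walk with restart. Repeat p ← 0.5Wp + 0.5p₀ until it converges, where W is the normalized adjacency matrix and p₀ is uniform over the seeds.

Third, sort the non-seed probabilities and draw a line between the curve's endpoints. Keep the genes above the point farthest from that line.

Fourth, run positive-tailed, preranked enrichment against separate disease and toxicity sets of 5–500 genes, recording normalized scores.

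Fifth, compare your known groups with rank-sum tests, looking both ways. Expect higher disease enrichment for synergistic pairs, and higher general toxicity and liver injury enrichment for adverse ones. Cardiotoxicity and neurotoxicity can still point backward, so inspect their overlap with disease genes.

Sixth, within training folds only, choose sets that differ as expected and cutoffs that maximize balanced accuracy. A disease set votes +1 above its cutoff and −1 below, and a toxicity set does the opposite. Average within each category, then across the two. A positive score predicts an effective pair.

Remember that these expectations come mostly from kinase inhibitors and taxanes in human cancers, so verify them on your canine pairs. Check specificity too, because many adverse pairs may pass. And since your labels bundle synergy with safety, a good score cannot establish that a dog will tolerate the treatment.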